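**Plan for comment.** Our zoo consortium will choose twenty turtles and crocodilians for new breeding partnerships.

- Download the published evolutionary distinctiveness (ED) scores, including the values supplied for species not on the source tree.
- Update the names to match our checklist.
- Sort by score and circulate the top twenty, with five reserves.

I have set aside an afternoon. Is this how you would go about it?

**Review.** That column holds two kinds of number, and they behave differently. For turtles and crocodilians, scores calculated on an incomplete tree resemble those from nearly fully sequenced trees, but many imputed scores are higher than their recalculated values. Imputation is the likely reason, although changes in sampling, dating and possibly taxonomy could contribute. Sorting everything together could hand a partnership to the wrong species, so I would revise the plan as follows.

1. After updating the names, mark every score as tree-derived or imputed, and find out how the imputation was done. Genus or family means tend to run high, and sharing relatives' ED tends to run low. Keep imputed species under review even if they fall well below your reserves.

2. Obtain or build dated trees that include all recognised species, starting from the best-sampled phylogeny. This deserves most of your time. PASTIS with MrBayes is one way to add unsequenced species, though their positions remain estimates.

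3. On each tree, compute ED = Σ(L/n) from root to tip, where L is branch length and n is the number of species descending from that branch. Rank by the median across trees.

4. Compare published and new scores for the two groups separately, paying particular attention to species that have since been sequenced. Labs disagree on how well imputed scores perform, so you need this check on your own animals. If only imputed scores shift, reassess those species. If tree-derived scores also shift, look into dating, sampling and taxonomy.

Should tree building be beyond your resources, look for reliable divergence dates. A species whose split from its closest living relative is older than the cutoff ED qualifies, since its terminal branch alone is enough. A younger split does not rule it out. In that case, circulate the supported names and list the undecided species as unresolved.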